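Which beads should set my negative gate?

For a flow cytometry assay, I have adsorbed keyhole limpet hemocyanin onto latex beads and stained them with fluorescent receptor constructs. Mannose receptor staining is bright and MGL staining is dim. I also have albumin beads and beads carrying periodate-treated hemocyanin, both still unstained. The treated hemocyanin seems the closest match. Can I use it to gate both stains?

Best answer: Gate on the albumin beads, because your oxidized beads may well be the brightest with MGL, even as mannose receptor staining fades. This hemocyanin contains galactose, and 3-substituted galactose has no vicinal diol for periodate to attack. Wrecking the outer sugars may expose it, though that mechanism isn't established.

Stain a periodate dose series alongside mock-treated and PNGase F-treated protein, expecting little MGL change from the enzyme. If brighter staining persists after aldehyde reduction and disappears with GalNAc or EDTA, it supports recognition of surviving sugar.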